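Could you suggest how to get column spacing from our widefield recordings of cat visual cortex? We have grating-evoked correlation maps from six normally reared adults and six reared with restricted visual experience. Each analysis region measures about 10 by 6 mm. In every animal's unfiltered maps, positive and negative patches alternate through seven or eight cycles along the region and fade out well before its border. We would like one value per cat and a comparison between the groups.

A standard wavelet analysis will do this. Such fits become misleading when a map is broadly correlated and has little internal structure, because the edge of the analysis region can then determine the wavelength. In that case, you would have to test the estimate against a uniform map with the same outline. Your maps show seven or eight cycles well inside the border, in both groups and before filtering. The columns supply the signal, so you can fit them directly.

1. Convert pixels to millimeters using each session's calibration. Apply the same broad spatial filter to all recordings, for example passing 0.05–3.2 mm.

2. Lay a regular grid of seeds over the responsive cortex, avoiding large vessels, and compute a correlation map for each seed.

3. Plot correlation against distance. The first rebound after the dip gives a rough spacing. Choose one search range that comfortably brackets this value for all twelve cats.

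4. Fit Morlet wavelets with k = 7, 24 orientations and wavelength steps of 0.005 mm. At each location in the patterned area, keep the wavelength with the strongest response. Widen the range if estimates collect at either limit.

5. Average over locations and seeds to get one spacing per cat. Check that it roughly agrees with the distance between neighboring positive patches, which will catch a scaling error.

6. Compare the two sets of six values with Welch's t-test. Use cats as the replicates, because maps from different seeds share the same recording. Report the individual values, the group means and the confidence interval of the difference.

You can read the result as a comparison of column spacing between rearing conditions. Describe it as the spacing of grating-evoked activity, since that is what you recorded.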